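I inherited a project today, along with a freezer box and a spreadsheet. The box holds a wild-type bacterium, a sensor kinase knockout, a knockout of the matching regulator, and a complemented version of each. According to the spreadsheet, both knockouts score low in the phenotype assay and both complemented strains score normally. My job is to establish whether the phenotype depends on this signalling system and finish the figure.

I should delete both genes in one strain before drawing any conclusion. Nothing in that box actually lacks the whole system. Each knockout keeps one protein, which might lower the score by giving or receiving phosphate inappropriately. The rescues cannot reassure me, because they would also cure trouble caused by an unpaired protein.

I will make the double unmarked and in frame, with no working domains left, and complement it with both genes at near-native levels. Then I will run all the strains together, with empty vector in the uncomplemented ones.

If the double scores low and is rescued, I can say the normal phenotype needs the system. If its confidence interval against the wild type rules out a meaningful drop, the system is dispensable in this assay, however bad the singles look. In that case I will reintroduce each gene alone to see whether the defect returns, and check expression of the partner and nearby genes.

I cannot say how likely that is, since the evidence is sparse and the mechanism unproven. One more deletion lets me check.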